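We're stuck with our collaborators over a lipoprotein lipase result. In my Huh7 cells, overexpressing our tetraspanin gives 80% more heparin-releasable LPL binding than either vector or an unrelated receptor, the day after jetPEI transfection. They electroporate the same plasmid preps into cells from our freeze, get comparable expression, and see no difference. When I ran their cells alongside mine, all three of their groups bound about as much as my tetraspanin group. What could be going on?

My best bet is that jetPEI lowers LPL binding in your controls, and the tetraspanin prevents that loss or speeds recovery. PEI binds the heparan sulfate that holds LPL, and can mask it or drive its internalisation. Electroporated cells would have nothing to rescue, which fits all their groups matching your high one.

Less likely, electroporation or their culture conditions raise binding to a ceiling. Untransfected cells will tell you which baseline moved: they should match your tetraspanin group if jetPEI suppresses binding, or your vector group if their handling raises it.

From one flask, compare untreated cells with vector and tetraspanin delivered by each method, plus jetPEI without DNA. Measure binding at 24, 48 and 72 hours, normalised to cell number, since a reagent effect should fade with recovery. Stain parallel wells for surface heparan sulfate with 10E4, detaching with EDTA because trypsin strips proteoglycans. If electroporation does raise binding, titrate LPL down to check that the assay isn't topping out.

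If jetPEI is responsible, use less and change the medium after four hours, or preferably move to an inducible stable line. Adding vector polyplexes to that line, with and without induction, would test protection directly. Both labs may be right, but I'd hold off claiming that the tetraspanin increases basal binding.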